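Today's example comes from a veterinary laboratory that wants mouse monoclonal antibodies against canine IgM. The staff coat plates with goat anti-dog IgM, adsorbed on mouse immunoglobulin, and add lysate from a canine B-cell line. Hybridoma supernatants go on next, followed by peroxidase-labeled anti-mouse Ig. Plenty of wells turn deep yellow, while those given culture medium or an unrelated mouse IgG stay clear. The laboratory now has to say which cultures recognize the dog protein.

An immunochemist would look straight at the bottom layer, a polyclonal antibody against μ chains. Some of those hybridomas secrete μ chains too, and mammalian IgMs share epitopes. Mouse immunoglobulin adsorbents are mostly IgG, so antibodies to the shared epitopes can survive adsorption. The coat then holds mouse IgM of any specificity, and the conjugate reports it. Every IgM secretor could look like a hit, and neither of our controls would warn us.

So what do you do? First, keep both reagents cross-adsorbed, and run irrelevant mouse IgM and IgG at supernatant concentrations, with and without lysate. Include uncoated wells. An IgM signal that requires coat but no lysate means cross-capture.

Second, and this matters most, screen a parallel plate with protein G-HRP, which sees IgG and ignores mouse IgM. You must coat that plate with F(ab')2 capture antibody, because protein G would bind intact goat IgG in every well. An Fcγ-specific anti-mouse conjugate should also serve if it passes the same controls.

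Third, keep your original assay, since protein G can miss weak IgG hits.

Fourth, isotype the positives and repeat them without lysate. Your IgG candidates need lysate and appear with both detectors. A well seen only by anti-mouse Ig may hold IgM or poorly detected IgG, and the isotype tells you which. Should you want IgM antibodies, test them on directly coated dog IgM, because the sandwich traps real binders along with the rest.

Finally, check that irrelevant IgM gives background in the new assay while a known mouse IgG against dog IgM stays positive. Confirm candidates on purified antigen and on IgM-positive and IgM-negative cells, since other lysate proteins can be captured too.

The evidence for this artifact is limited and concerns anti-human serum. Your irrelevant IgM wells will tell you whether each anti-dog lot shares it.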